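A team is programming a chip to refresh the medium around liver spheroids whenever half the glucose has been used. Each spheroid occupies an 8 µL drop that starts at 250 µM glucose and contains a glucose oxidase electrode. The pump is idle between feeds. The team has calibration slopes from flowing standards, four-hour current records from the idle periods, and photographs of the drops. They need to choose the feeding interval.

**1. Can they simply feed when the current halves?**

That could starve the spheroids. The sensor detects hydrogen peroxide formed from glucose, and between feeds nothing flushes it out. Stored peroxide can keep current nearly level even after much of the glucose has gone.

Its importance varies between devices. They should run a full idle period with an enzyme-free, hydrogel-coated electrode in each drop, leaving some drops without tissue. Ordinary calibration is defensible if enzyme-free current remains comparatively small and the tissue-free readings are right after adjustment for evaporation.

**2. How should they find the interval if peroxide is substantial?**

They must follow two amounts, glucose g and peroxide p, with dg/dt = −kg and dp/dt = kE·g − kP·p. The total depletion constant k combines the enzyme's kE and the spheroid's kS.

First, they record long enough to see the slow decay, calibrating on both sides of the run to catch enzyme damage. Next, they measure the clearance constant kP by halting a stream containing only peroxide. From the photographs they fit volume as V(t) = V0 − Et, then turn background-subtracted current into y = I·V/V0.

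They fit y = a·exp(−kP·t) + c·exp(−kt), letting the known kP distinguish the exponents. Half the glucose is gone at **t = ln(2)/k**, which sets the interval. Concentration follows C(t) = C0·exp(−kt)·V0/V(t).

The spheroid's own uptake is (k − kE)·C(t)·V(t). For a thin film capturing half its peroxide, kE ≈ S/(F·V0), with slope S and Faraday's constant F.

**3. What should they verify before adopting the schedule?**

Similar drops should share kP, and enzyme-free signals should be lower with tissue present. Complex fitted exponents suggest unmodeled transport delays. The calculation presumes mixing, linear sensing, and first-order uptake, while neglecting cellular peroxide removal. It has had little validation, so they should harvest drops at the proposed feeding time and measure glucose independently.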